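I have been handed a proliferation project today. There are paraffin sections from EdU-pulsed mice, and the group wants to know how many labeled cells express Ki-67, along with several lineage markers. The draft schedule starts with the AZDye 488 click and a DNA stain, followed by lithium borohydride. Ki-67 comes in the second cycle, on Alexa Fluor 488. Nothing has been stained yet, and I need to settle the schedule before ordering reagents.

EdU clicked with AZDye 488 remains bright after borohydride, even though Alexa Fluor 488 on an antibody bleaches well. On this schedule, I would photograph EdU twice and call the second picture Ki-67. Both signals are nuclear, so nothing would look wrong, and co-expression could approach 100% regardless of the biology. A second bleach would not rescue it.

My simplest fix is to order Ki-67 in far-red and leave 488 to EdU for every cycle after the click. If we must use the green conjugate, I will image it first, bleach for 15 minutes in 1 mg/mL lithium borohydride, check that the nuclei are dark, and click afterward. The reaction tolerates that pretreatment.

I have no firm figure for how much EdU signal survives, since the evidence is qualitative. I will therefore take an image after every bleach, before restaining, at the upcoming cycle's settings. I also want an adjacent section with the Ki-67 antibody omitted. The proportion of its EdU-positive nuclei that clear my Ki-67 cutoff will estimate my false-positive rate.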